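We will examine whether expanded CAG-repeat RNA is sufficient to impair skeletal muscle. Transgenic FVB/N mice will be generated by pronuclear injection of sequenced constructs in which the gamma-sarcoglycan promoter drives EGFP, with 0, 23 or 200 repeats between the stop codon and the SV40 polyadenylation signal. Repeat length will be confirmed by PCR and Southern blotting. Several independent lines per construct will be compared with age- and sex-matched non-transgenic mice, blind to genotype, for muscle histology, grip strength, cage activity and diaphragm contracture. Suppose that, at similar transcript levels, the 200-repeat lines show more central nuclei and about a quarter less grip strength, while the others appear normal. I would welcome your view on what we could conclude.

We have independent lines, matched transcript levels and normal short-repeat controls, so insertion sites and EGFP are poor explanations. The remaining question is whether the repeats make enough protein to cause the damage.

Ribosomes meet the EGFP start first and leave at its stop. Readthrough is roughly 0.1%, so an illustrative 1 to 10 µM of EGFP would give 1 to 10 nM of extended product at equal stability, and polyglutamine only in the matching frame. Long CAG tracts can also initiate translation without AUG, but few scanning ribosomes should reach this position. We are therefore comparing a repeat present in every transcript with peptide made perhaps hundreds of times more slowly than from a coding repeat. Aggregates could accumulate over months in long-lived fibres, so this route remains possible, but it needs considerable persistence or potency to dominate.

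We can conclude that expressing an expanded CAG tract outside the coding region is sufficient to impair mouse muscle, with RNA toxicity the likeliest explanation. Before claiming that no protein contributes, we should examine sections and insoluble fractions for polyglutamine, polyalanine and polyserine products.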